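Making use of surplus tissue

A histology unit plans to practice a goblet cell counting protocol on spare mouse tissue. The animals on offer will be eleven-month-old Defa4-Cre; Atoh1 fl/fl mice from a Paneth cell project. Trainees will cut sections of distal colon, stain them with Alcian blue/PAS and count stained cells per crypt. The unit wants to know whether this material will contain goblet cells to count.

The material is suitable. Age does matter in this cross when the tissue is small intestine, where the initial loss of Paneth cells extends to all secretory lineages as the mice grow older. An ileal block from an eleven-month-old mutant would be a poor place to look for goblet cells. The unit will be cutting colon, however, and colonic secretory specification remains intact even when the small intestinal loss is broad.

The standard procedure therefore applies. Fix the distal colon promptly, embed it so that the crypts will be cut lengthwise, and prepare paraffin sections. After dewaxing and rehydration, stain with Alcian blue at pH 2.5, oxidize with periodic acid, apply Schiff reagent and counterstain lightly. Count goblet cells only in crypts that are visible from base to opening, and average the counts for each animal. A blank slide should prompt the same checks of reagents and technique as it would with any other mouse colon. Accept the tissue and run the exercise as planned.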